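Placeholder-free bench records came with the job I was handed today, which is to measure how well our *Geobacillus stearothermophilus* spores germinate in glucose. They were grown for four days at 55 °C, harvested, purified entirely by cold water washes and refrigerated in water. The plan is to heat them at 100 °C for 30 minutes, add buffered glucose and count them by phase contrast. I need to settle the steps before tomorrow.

Germination counts for these spores reflect everything done to them since harvest. Ethanol purification activates them by itself, and heating at 100 °C afterwards can all but abolish their response to sugar. I would therefore skip the heat for an ethanol-cleaned stock.

Mine have only been in water, so heating will be their single activation, and without it they would stay unresponsive. I will follow the plan: heat for 30 minutes, cool on ice, incubate at 55 °C with and without 100 mM glucose, and score at zero and four hours.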